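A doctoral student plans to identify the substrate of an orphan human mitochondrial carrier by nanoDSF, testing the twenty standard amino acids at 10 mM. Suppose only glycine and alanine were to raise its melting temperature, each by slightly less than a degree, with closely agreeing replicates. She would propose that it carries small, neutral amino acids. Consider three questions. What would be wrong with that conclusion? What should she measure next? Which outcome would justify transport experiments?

1. It would mistake stabilization for recognition. Both amino acids stabilize carriers with unrelated substrates, in my view probably through a solvent effect.

2. She should test both at 10 and 50 mM, in triplicate, on her protein and several relatives with known, unrelated substrates, matching buffer, detergent and lipid. She should subtract each protein's own no-compound melting temperature and compare shifts at each concentration.

3. Similar shifts everywhere would leave no convincing candidate and call for a broader library. She should assay transport if her protein's shift is unique or clearly larger.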